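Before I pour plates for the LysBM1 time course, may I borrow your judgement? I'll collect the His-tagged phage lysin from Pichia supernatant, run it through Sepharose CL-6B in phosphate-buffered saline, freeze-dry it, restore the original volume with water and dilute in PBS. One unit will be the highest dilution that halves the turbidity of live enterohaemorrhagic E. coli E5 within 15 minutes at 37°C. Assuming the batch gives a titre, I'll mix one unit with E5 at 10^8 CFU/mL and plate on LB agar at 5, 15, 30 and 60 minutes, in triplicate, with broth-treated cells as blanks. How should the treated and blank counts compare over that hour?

Let's start with the outer membrane, which often keeps lysins away from E. coli peptidoglycan. Our unit is defined on live E5, so a titre already tells us the preparation acts on these cells. We also restore the original volume after freeze-drying, so concentrated salts shouldn't be responsible.

Next, does clearing mean killing? Halving turbidity in 15 minutes most plausibly reflects substantial lysis, and lysed cells don't form colonies. Debris and dead cells still scatter light, so viability may fall further than turbidity, but we can't assume several logs of killing from one unit.

Then we have the blank. Broth permits growth that PBS doesn't, perhaps roughly one or two doublings within the hour, depending on lag and how much we add. That could inflate the late gap, but would contribute little at 5 or 15 minutes. A time-zero count and a PBS blank would separate it from killing.

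So, with cell density, final enzyme concentration and temperature matching the titration, we expect treated counts below the blanks, beginning to fall at 5 minutes and reaching roughly 5 × 10^7 CFU/mL or lower by 15. They should then fall further or level off, while blanks stay near 10^8 initially and may rise by 60 minutes.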